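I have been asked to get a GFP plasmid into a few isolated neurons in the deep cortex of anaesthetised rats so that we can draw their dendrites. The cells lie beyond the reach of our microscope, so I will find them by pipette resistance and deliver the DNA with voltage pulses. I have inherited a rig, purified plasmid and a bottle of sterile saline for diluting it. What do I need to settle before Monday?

The filling matters most. In mice, saline can give convincing contacts yet label nothing, so I will use internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), with plasmid at 50–300 ng/µl. I will stop advancing when resistance climbs 8–10%, release pressure, and make silent cells spike with brief current pulses before electroporating. The evidence is limited to one laboratory's work in mouse cortex, so I will check two or three rats for labelling before booking more.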